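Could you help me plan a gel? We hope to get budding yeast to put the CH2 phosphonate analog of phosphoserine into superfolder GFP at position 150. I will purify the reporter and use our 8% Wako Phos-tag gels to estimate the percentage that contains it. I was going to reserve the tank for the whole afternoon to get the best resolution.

Plan on a short run. When made in E. coli or HEK293 cells, this analog GFP runs far above its serine and phosphoserine forms before those two separate, so waiting for them adds nothing. Yeast is a new host for this readout, so load all three E. coli standards beside your sample and confirm the residue by tandem mass spectrometry. Start at 25 mA for 100–120 minutes and stop when the analog standard is clear. Score the matching high band and report 100 × upper / (upper + lower).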